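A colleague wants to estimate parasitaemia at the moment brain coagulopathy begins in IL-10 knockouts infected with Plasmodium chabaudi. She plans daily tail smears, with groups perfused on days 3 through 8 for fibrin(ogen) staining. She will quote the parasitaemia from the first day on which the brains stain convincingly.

Convincing staining comes from established thrombi, which these mice have by day 7. On day 3, coagula are already travelling through cortical vessels, yet perfused sections remain ambiguous. She therefore risks quoting parasitaemia from too late a day, and merely omitting perfusion might not help.

She should inject fluorescent fibrinogen beforehand and film anaesthetised infected and uninfected mice through thinned skulls, using two-photon recordings of 15–45 minutes from day 1 onwards. I recommend taking a smear at every session and quoting the value from when coagula first exceed controls.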